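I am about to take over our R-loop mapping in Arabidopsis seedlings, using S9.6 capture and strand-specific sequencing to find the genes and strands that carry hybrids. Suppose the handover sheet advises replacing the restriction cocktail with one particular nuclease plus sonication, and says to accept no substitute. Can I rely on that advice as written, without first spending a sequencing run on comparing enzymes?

Yes, if the sheet specifies mung bean nuclease at 5 U per 100 µl, overnight at 37 °C. Arabidopsis seedling DNA is exactly where that recipe is known to work. It produces nearly the same map as restriction digestion, with clear strand assignment, and after sonication the peak boundaries are much less tied to restriction sites.

The warning about substitutes holds too. I might have reached for S1 as another single-strand cutter, but an equal dose gives a much less faithful map and poorer enrichment at established peaks. The cause remains open, and it has no bearing on my choice.

So I don't need an enzyme comparison. I'll still include the RNase H-pretreated sample, because it belongs to the normal procedure. A sonication-only library would be necessary before claiming junction positions to the base, but I'm only being asked for genes and strands.

I'll run the mung bean digest as written, purify with phenol-chloroform, sonicate to roughly 250 bp, and go straight on to S9.6 capture and single-stranded libraries.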